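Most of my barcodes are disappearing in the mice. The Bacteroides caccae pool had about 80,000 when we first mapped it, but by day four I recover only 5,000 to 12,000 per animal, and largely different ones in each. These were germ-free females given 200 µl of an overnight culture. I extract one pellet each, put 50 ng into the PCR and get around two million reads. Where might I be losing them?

You are most likely losing them in the first hours after gavage. Largely different survivors in each mouse are the mark of a random bottleneck, since selection or a depleted inoculum would leave similar sets. Your sequencing should be adequate, because 50 ng is roughly ten million genomes if mostly bacterial, and you have 25 reads per starting barcode.

- Too few cells may be establishing. An overnight culture can be well into stationary phase, and oxygen and stomach acid then reduce it further. Grow a large aliquot briefly to mid or late log, transport it in sealed anaerobic vials, and give about 10⁹ CFU, plating the leftovers. A short fast or bicarbonate beforehand may help, if your protocol allows.
- A few clones may be taking over. Advantageous insertions or spontaneous mutations can push the rest below detection by day four. Check what share of reads the top hundred barcodes take, and sample earlier if they dominate.
- The pool may already be skewed, leaving many barcodes rare enough to be lost by chance. Sequence the actual gavage culture, and return to the earliest stock if it is uneven.
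- The PCR may be seeing little usable template because of inhibitors or host and food DNA. Check by strain-specific qPCR, then clean up the extract and pool several reactions.

Start by sequencing the inoculum alongside two separately extracted pellets from one mouse, with duplicate PCRs of each. If the duplicates disagree, the loss is in the PCR, and if only the pellets disagree, it is in sampling or extraction. If they all agree and the inoculum is diverse, it happened in the mouse. A day one sample next time will separate poor entry from later takeover.

If better dosing doesn't help, use subpools of a few thousand mutants or an arrayed set with a few insertions per gene. Your present data may still support gene-level scores if you combine insertions across mice, but don't read an individual missing barcode as a fitness defect.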